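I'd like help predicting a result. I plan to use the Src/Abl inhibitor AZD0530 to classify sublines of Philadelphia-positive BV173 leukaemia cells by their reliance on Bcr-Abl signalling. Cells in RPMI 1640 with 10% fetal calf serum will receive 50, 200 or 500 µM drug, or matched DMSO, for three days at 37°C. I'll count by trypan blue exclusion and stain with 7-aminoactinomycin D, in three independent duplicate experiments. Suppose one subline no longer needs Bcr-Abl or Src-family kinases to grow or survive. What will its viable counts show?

A subline independent of Bcr-Abl and Src-family kinases should grow like its DMSO control only while the drug acts selectively on those targets. The prediction therefore depends on where these doses sit relative to the selective range.

AZD0530, or saracatinib, inhibits purified Src and Abl at nanomolar concentrations and generally acts on them in cells at submicromolar to low micromolar levels. The lowest planned dose, 50 µM, is roughly ten to a hundred times higher, and 500 µM adds another factor of ten. At these levels, an ATP-competitive inhibitor will engage many other kinases. As a lipophilic weak base, it can also accumulate in lysosomes and disturb membranes. Three days is ample for those effects to stop growth and kill cells. Binding to 10% serum would need to remove well over 90% of the drug to restore selectivity even at the lowest dose, which is unlikely. Precipitation may limit exposure at the top dose, but would still leave a saturated solution.

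Solvent could add to the damage. A 10 mM stock would give 5% DMSO at 500 µM, which is itself toxic, whereas a 100 mM stock would give a more tolerable 0.5%. Matched controls will reveal that problem, but cannot separate the drug's intended effects from its other toxicity.

The independent subline will most likely show substantially reduced viable counts at 50 µM and few or no viable cells at 200 and 500 µM, with extensive trypan blue and 7-aminoactinomycin D uptake. It would resemble the dependent sublines and be misclassified. The protocol should be checked for a unit error, since 50, 200 and 500 nM would be sensible doses. A better series is roughly 10 nM to 5 µM at a constant 0.1% DMSO, alongside parental BV173 and a Philadelphia-negative line. Continued growth despite loss of phospho-CrkL and Src-family phosphorylation would then support independence.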